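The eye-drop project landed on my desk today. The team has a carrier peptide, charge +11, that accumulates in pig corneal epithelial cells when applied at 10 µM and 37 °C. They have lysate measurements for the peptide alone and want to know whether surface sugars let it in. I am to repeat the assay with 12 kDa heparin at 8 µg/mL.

That makes 8/12 = 0.67 µM chains, so I would have fifteen peptides per chain, with room for about five (55 charges divided by 11). In such excess, heparin could raise uptake severalfold, probably through endocytosis of large complexes. It could also inhibit, since the ratio does not settle direction. I need a series, say 0 to 150 µg/mL, with competition controls from 72 upward. If any dose boosts uptake, I will check that excess heparin and 4 °C each turn it into inhibition, and that short, nonaggregating fragments give no boost.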